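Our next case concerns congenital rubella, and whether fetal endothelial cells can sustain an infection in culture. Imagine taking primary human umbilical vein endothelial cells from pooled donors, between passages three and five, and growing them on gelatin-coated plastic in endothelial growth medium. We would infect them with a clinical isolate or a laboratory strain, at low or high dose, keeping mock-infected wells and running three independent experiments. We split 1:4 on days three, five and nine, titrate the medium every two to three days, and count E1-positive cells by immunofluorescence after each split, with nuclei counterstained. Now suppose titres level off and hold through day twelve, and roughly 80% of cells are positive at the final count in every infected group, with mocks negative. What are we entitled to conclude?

We can conclude that these fetal endothelial cells sustain a productive rubella infection for at least twelve days in culture, with either strain and from either starting dose.

The titres give us the strongest reason. Three 1:4 splits dilute the original culture 64-fold, and medium changes and the decay of virus at 37°C remove still more of the inoculum. Titres can hold steady only if the cells keep releasing new infectious virus. The staining agrees, since about 80% of cells contain E1 after the final split while the mocks have none. We are therefore seeing infection of most of the population, and the low-dose cultures reaching the same level indicates that it spreads. Because the cultures can be split repeatedly and remain mostly positive, infection neither destroys the population nor is cleared from it.

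We might wonder whether primary cells are still endothelial after this much handling. For drift to alter our conclusion, most of them would have to change identity, or be overgrown by another cell type, within twelve days. We start at passages three to five and finish at six to eight, adding only about six population doublings. On gelatin in endothelial growth medium, these cells ordinarily keep their identity over that span, with marked drift and senescence becoming a concern in longer culture. Nor could a small altered subpopulation account for four cells in five being positive in three independent experiments. We can reasonably treat the result as a property of endothelial cells.

Finding the same behaviour with the clinical isolate also tells us that persistence does not depend on laboratory adaptation. We thus have a workable culture model of persistent infection, and support for the idea that fetal endothelium could serve as a reservoir of virus in congenital rubella.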